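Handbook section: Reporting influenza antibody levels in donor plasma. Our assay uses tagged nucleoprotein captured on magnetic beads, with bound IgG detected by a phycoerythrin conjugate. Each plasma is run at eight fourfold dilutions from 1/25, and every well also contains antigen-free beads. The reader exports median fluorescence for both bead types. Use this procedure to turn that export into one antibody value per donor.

1. Overlay the unscaled curves. Plasmas can level off at heights that differ by orders of magnitude, so a flat stretch can still carry information about antibody level.
2. If heights differ widely, do not report individual EC50s or force a shared Top. An EC50 locates a curve's own midpoint and stays put when that curve shrinks a hundredfold, which flatters weak donors. Reserve it for curves sharing a plateau.
3. Subtract the antigen-free signal and report the area under each curve over an identical log-dilution range, because area preserves height.
4. Also calculate log(antigen signal / antigen-free signal) at 1/100. More concentrated plasma risks noise and prozone suppression. Dilute further if strong donors converge on one ceiling.
5. Titrate a positive pool on each plate to reveal drift.
6. Check both readouts against an independent quantitative assay with Spearman correlation and scatterplots, since evidence across platforms is limited. If 1/100 performs as well as area, use it routinely.
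7. Label results semiquantitative, because correct ranking does not establish proportionality to concentration.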